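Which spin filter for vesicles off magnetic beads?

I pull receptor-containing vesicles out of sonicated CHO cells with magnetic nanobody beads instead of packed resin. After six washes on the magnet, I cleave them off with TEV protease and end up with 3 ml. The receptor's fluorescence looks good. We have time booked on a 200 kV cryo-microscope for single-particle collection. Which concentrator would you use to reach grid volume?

Best answer: Going straight from concentrator to grid is the usual plan, but it enriches everything above the filter's cutoff along with your vesicles. Magnetic beads, like resin, can carry over proteins and small fragments, and you have added protease too. That material is the likely reason affinity-only vesicles can give images too noisy to process.

Put a sizing column between two concentration steps, keeping everything cold. Use a 100 kDa regenerated-cellulose filter to reach 0.5 ml, spin for 2 minutes at 10,000g, and inject onto a Superose 6 Increase 10/300 in your elution buffer. Keep the void, usually around 8.5–9 ml. Bring that down to roughly 30 µl and plunge right away.

Yes, you want the void! Your vesicles bypass the pores while the small stuff is held back, and contrast and spread can be much better for it. If recovery is low, look for tiny vesicles in later fractions.

Support for this is narrow, so also freeze some untreated eluate and compare 2D classes at equal vesicle concentration in similar ice.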